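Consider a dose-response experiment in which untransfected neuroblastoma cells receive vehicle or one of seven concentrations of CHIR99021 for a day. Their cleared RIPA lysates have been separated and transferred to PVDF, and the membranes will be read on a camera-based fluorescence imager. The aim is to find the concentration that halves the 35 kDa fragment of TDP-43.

Write an unsaturated band's intensity as I = t(kA + b), where t is exposure, A is protein amount, k is the antibody's response to that species, and b is background.

Subtracting local background leaves S = tkA. At equal loading and exposure, S(dose)/S(vehicle) = A(dose)/A(vehicle), so the antibody seems to cancel out.

However, that ratio is informative only when S clearly exceeds background variation. The fragment's A is tiny, so k must be large. Increasing t also amplifies uneven background, and neither immunogen overlap nor a bright full-length band establishes k for the fragment.

Antibody choice therefore comes first. Start with Abcam ab57105, because Proteintech 10782-2-AP can show full-length protein while leaving the fragment in the noise, obscuring a greater than twofold fall. This preference is empirical, unexplained and inconsistent across labs, so test both on vehicle lysate, confirming that well under half the signal remains measurable.

Then measure S clear of 43 kDa spill, divide by loading control, normalise to vehicle, and find where the curve crosses 0.5. Check that fragment/full-length agrees, and report full-length/loading control alongside.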